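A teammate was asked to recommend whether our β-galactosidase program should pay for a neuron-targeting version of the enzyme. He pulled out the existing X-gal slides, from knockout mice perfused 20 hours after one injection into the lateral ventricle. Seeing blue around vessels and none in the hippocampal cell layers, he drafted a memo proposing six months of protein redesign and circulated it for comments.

These slides cannot justify a redesign, because an enzyme that reaches neurons can look just like this at 20 hours. Activity is mainly perivascular during the first day and shows in hippocampal neurons at around two days. Hold the memo and repeat the same dose, taking the main group at 48 hours. Since that timing is only loosely established, add a group at 72 to 96 hours. Assess neurons apart from vessels, against wild-type and untreated knockout tissue, and base the spending decision on those brains.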